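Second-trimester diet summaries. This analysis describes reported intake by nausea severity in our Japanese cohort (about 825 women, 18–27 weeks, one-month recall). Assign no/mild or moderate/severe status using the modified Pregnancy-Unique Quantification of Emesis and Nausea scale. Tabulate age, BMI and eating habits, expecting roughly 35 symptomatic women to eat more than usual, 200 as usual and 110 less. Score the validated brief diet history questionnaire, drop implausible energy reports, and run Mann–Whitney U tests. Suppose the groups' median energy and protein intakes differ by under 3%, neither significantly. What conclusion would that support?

Similar medians could conceal opposing changes, since some nauseated women eat more while others eat less. Here, however, only about 10% of the 345 symptomatic women eat more, against 32% who eat less and 58% who eat as usual. As a rough illustration, if those 35 women raised their intake by 20%, they would lift the symptomatic average by only about 2%, and their influence on a median would be similarly modest. That is too little to hide a large deficit. They also belong in the comparison, because its purpose is to describe everyone with a given severity of nausea.

With hundreds of women in the cohort, a substantial shift in typical intake should be detectable. Report the medians, interquartile ranges and confidence intervals for the differences beside the eating-habit counts.

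The result supports the conclusion that typical reported second-trimester energy and protein intakes are similar in women with moderate or severe nausea and those with no or mild nausea, although some individuals report eating less than usual.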